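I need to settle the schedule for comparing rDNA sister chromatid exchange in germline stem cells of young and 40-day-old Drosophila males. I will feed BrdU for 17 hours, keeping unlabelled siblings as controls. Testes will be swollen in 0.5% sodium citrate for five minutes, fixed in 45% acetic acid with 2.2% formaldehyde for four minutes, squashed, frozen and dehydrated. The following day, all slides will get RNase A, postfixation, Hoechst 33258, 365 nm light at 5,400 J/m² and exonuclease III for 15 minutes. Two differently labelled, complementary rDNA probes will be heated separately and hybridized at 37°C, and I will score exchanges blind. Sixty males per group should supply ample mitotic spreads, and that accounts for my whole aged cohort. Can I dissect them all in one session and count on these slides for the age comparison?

Replacing the aged males would take at least forty days, so I need to know which failures I would discover too late. Blind scoring deals with my expectations, and processing both ages together limits batch differences. Sixty males should give enough spreads, provided I count only those I can assign to stem cells. Numbers will not help, though, unless each sister chromatid lights up with just one probe.

That pattern depends on Hoechst and light nicking the BrdU-containing strand, and exonuclease III removing it while sparing its partner. Heating the probes separately avoids melting the chromosomes, and RNase removes ribosomal RNA that could bind a probe. But the chromosomes have already been through 45% acetic acid. Acid can denature and depurinate DNA, and exonuclease III cuts at abasic sites regardless of BrdU. Four minutes may be harmless, yet nothing here shows that. If both strands become accessible, both sisters will carry both colours, hiding exchanges or imitating them. My unlabelled siblings would reveal this, but only after every aged testis had been fixed the same way.

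The pattern also requires labelling through one round of rDNA replication. Seventeen hours is plausible for young stem cells, but old males may eat less and their stem cells tend to divide more slowly. Incomplete labelling would leave fewer scorable aged cells, selected for faster cycling, so even sound chemistry could give me an uneven comparison.

The protocol may well work, but I am not sure enough to stake the cohort on its first run. Young flies are cheap, and a trial takes only days.

I will postpone the single large dissection and first run the whole procedure on labelled and unlabelled young males, looking for one colour per sister in most labelled spreads and essentially no signal without BrdU. Once that works, I will spend a handful of aged males checking that seventeen hours gives the same pattern, and only then dissect the rest together.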